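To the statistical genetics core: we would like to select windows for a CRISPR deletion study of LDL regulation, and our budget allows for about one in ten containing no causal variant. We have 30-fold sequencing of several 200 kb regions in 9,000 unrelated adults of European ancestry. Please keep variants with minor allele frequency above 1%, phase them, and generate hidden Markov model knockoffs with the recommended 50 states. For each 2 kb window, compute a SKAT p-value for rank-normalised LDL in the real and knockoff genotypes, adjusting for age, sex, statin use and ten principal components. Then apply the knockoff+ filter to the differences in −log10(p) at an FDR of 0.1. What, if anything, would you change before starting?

With 9,000 unrelated adults and 30-fold sequencing, I am not much concerned about genotype error or phasing above 1% frequency. Ten principal components should handle most ancestry differences, and rank normalisation limits the influence of outliers. Statin adjustment is imperfect, but is unlikely to favour particular noncausal windows.

The harder requirement is that a selected window actually contain a causal variant. At 2 kb, many innocent windows will be correlated with causal neighbours. The filter handles this only if their knockoffs inherit that borrowed association as faithfully as the real genotypes do.

Would fifty hidden states achieve that? They should describe common haplotypes well, but can blur the less common backgrounds carrying variants at a few percent frequency. Those are the variants that SKAT's usual weights emphasise. If the model understates their correlations, real null windows will systematically beat their knockoffs, and aggregation can compound the discrepancy. With strong LDL signals, I think exceeding the deletion budget's error rate is a substantial risk.

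SKAT is built from variant scores whose joint behaviour, at this sample size, depends mainly on genotype covariance. Each region should contain only around a thousand retained variants, each with at least 180 minor alleles, so I can estimate that covariance directly. Treating each window as a group also matches the unit being deleted. Knockoff+ needs at least ten selections at this threshold, so an empty list is possible, but relaxing it would defeat the budget.

I would replace the hidden Markov generator with covariance-matched group knockoffs, grouped by window, and keep the remaining analysis. Before ordering guides, I would make one check: simulate phenotypes from known causal variants on these actual genotypes, then run the whole pipeline to confirm that false windows average no more than a tenth of selections. I am moderately confident that this will be better calibrated, although inflation under the original design is my expectation and has not been measured.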